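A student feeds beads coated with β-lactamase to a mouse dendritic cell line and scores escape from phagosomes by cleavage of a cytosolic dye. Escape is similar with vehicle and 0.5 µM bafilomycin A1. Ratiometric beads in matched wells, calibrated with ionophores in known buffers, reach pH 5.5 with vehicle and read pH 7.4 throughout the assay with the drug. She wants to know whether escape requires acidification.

**1. How can unchanged escape arise?**
Either escape needs no acid, or bafilomycin leaves enough acidification to trigger it. Reports of such leftover acidity are mixed, so check your own cells.

**2. Could leftover acidity explain her result?**
It could not. That explanation requires treated phagosomes to acidify somewhat, and her calibrated readings stayed at 7.4 throughout. She needs no second neutralising agent to exclude it.

**3. What should she conclude?**
She can take the inhibitor result at face value and report that escape in these cells does not require acidification, within her assay's sensitivity.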